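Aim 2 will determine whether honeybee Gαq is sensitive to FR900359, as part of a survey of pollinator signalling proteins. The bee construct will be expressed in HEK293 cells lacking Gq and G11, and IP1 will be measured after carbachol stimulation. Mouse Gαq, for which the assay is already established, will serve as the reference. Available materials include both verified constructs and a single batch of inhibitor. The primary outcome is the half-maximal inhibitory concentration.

The primary condition will include both RIC-8A chaperone and additional M3 receptor. We will not screen these sequentially, because nematode Gαq can be undetectable with either alone yet respond with the pair, and a working mouse reference cannot exclude this. Since findings across laboratories are inconsistent and may not extend to bees, a pilot will test all four combinations against corresponding Gαq-free controls. Inhibitor analysis will proceed only where stimulated minus unstimulated IP1 increases with dose and exceeds control across three independent transfections. Failure of one addition will not justify dropping it.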